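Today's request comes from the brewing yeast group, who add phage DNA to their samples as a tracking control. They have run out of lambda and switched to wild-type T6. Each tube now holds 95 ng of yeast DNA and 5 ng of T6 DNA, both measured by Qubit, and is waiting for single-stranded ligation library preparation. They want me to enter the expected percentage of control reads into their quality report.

Entering 5% would probably get good libraries flagged. T6, like T4, has glucosylated hydroxymethylcytosine, and Qubit appears to underestimate that kind of DNA about threefold. Those tubes may really contain around 15 ng of control.

Could the modification make it drop out anyway? I would expect that with multiple displacement amplification, but single-stranded ligation carries such DNA through fairly well. A small T4-like addition should come back at roughly two to three and a half times its nominal share.

I'll use 5k / (5k + 95), where k is true mass over Qubit mass. Starting with k = 3, my provisional entry is 15/110, or about 14%.

That factor comes mainly from T4, and T6's glucosylation differs, so I need to measure it. I'll clean RNA and free nucleotides out of the T6 and yeast stocks, read both by absorbance and Qubit, and divide T6's absorbance-to-Qubit ratio by the yeast ratio. A remaining library penalty could leave the reads somewhat below my prediction. For future batches, I'll have them dispense clean stocks by absorbance and drop the correction.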